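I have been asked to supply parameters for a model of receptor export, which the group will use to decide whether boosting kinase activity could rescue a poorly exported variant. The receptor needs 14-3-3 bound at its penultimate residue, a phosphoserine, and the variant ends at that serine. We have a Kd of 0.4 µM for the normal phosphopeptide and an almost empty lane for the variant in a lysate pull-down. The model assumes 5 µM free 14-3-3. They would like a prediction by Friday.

Entering the variant as a nonbinder would make the model rule out rescue before it had even run. That faint lane depends on how much receptor was phosphorylated, and trimming the tail probably lowered that too.

My better starting value is the parent's Kd weakened about 3- to 25-fold, or 1.2 to 10 µM. Some working native tails bind more loosely than that. Occupancy is approximately f × P/(Kd + P), with f the phosphorylated fraction and P the free 14-3-3. At 5 µM, fully phosphorylated variant would be about 33 to 80 percent occupied. If f were only 0.2, occupancy would be about 7 to 16 percent. There could be plenty of room for rescue.

Before committing, I need f from phosphate-affinity gels, with and without kinase stimulation, using phosphatase treatment and an alanine substitution at the serine to identify the bands. I also need a titration of the synthetic variant phosphopeptide, since my range is borrowed from limited evidence on other tails. On Friday I will call rescue plausible, pending those measurements.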